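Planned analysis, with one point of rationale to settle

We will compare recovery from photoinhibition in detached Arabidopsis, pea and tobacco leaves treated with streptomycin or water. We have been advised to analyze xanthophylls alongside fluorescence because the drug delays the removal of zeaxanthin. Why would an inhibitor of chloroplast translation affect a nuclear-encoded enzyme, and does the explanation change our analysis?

The cause is only partly understood. In these leaves, streptomycin slows epoxidation after moderate stress, even with matching Fv/Fm, and largely stops it after severe stress. It does not directly inhibit the epoxidase in isolated thylakoids. It increases loss of the enzyme after severe stress, while the moderate slowdown is unexplained, with blocked repair and altered stromal redox conditions as candidates.

Whatever the cause, we will measure zeaxanthin (Z), antheraxanthin (A) and violaxanthin (V) by HPLC throughout recovery and calculate 100 × (Z + 0.5A)/(V + A + Z). We expect higher values with streptomycin and will then report retention as a confound in the repair estimate.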